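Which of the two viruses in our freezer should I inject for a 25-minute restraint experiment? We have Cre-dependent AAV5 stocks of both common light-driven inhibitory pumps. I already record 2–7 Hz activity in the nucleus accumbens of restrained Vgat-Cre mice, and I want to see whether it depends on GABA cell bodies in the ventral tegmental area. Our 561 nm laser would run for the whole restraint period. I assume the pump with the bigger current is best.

Inject the halorhodopsin, eNpHR3.0. You need inhibition that is still present at minute 25, and current size measured elsewhere cannot promise that. In these cells in awake mice, expect eNpHR3.0 to hold for about half an hour, whereas eArch3.0 may weaken before the first minute ends. A rhythm that survived Arch illumination could therefore still depend on your neurons.

Use about 0.5 µL per site bilaterally, wait at least four weeks, and start at roughly 10 mW. Fluorophore-only controls should receive the same exposure.

The comparison is not firmly established, and other groups have had mixed outcomes, so check it with an optrode. Short pulses will find responsive units, but you must then follow them for all 25 minutes. Plot 100 × laser-on firing / laser-off firing, measuring both during restraint. Bin by seconds for one minute, then by minutes. Look for values that stay below 100% in Bonferroni-corrected one-sample tests without creeping upward. With that confirmed, you can interpret the accumbens power difference between your opsin and control mice.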